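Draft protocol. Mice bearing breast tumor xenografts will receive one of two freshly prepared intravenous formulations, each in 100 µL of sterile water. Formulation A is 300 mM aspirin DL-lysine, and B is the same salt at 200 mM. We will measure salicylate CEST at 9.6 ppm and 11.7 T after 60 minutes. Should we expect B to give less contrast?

Comments. Ranking tissue signals by syringe contents can fail when different molecules distribute differently. Thus aspirin, silent until its rapid hydrolysis, beats equimolar sodium salicylate about threefold in mouse kidneys, probably through delivery.

That upset requires two chemical forms, however. Both of your groups get one compound by one route, so the ordinary expectation holds: the smaller dose gives less. In these tumors, expect about 6% from A and 3% from B.

1. Collect a B0 map, unsaturated references and ±9.6 ppm baselines.
2. Inject A or B as drafted.
3. Compare baseline-subtracted tumor contrast at 60 minutes.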